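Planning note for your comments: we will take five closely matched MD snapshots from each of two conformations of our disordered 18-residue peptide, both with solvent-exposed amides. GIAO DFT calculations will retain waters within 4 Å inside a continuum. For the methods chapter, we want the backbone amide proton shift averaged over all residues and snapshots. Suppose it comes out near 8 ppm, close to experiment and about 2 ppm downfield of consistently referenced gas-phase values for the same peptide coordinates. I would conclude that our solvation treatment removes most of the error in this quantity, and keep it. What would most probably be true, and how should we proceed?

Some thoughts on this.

An exposed amide proton is deshielded when it donates a hydrogen bond to water. Gas-phase calculations miss that, and a continuum alone captures it poorly, so explicit nearby waters should move the shift downfield. A change of about 2 ppm, ending near 8, is physically reasonable.

For the conclusion to be wrong, the agreement would have to come mostly from something other than solvation. The best candidate is cancellation among errors from force field hydrogen bond distances, NH bond lengths, the functional and the basis set. These could plausibly move the mean by several tenths of a ppm. However, the peptide coordinates are identical and the referencing is consistent, so errors in covalent geometry and reference largely drop out of the difference. Imperfect water distances could change the size of the correction, but are unlikely to manufacture most of it.

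Sampling is my other thought, since ten closely matched snapshots hardly represent a disordered ensemble. That would matter for individual residues or for a small difference between the two conformations, where fluctuating water positions could swamp the signal, though results on this are mixed between labs. Here the target pools roughly 170 amide values. They are correlated, but much of the local noise should still average out, and exposed amides have fairly similar mean shifts across conformations. The 4 Å shell includes their direct hydrogen bond partners, with the continuum handling the more distant response. Neither limitation looks comparable to 2 ppm.

Most probably, then, your interpretation would be right: missing solvent caused most of the gas-phase error in the mean amide proton shift, and your treatment removes most of it. I am fairly confident of that for the quantity you have defined. Keep the protocol, report the solvated, gas-phase and experimental means in the methods chapter, and proceed as planned.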